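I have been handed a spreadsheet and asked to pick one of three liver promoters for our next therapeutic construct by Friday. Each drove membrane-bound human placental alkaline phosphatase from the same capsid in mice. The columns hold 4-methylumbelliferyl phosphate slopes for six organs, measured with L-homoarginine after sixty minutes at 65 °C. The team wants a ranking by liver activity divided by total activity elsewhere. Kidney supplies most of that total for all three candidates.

Most people would compute the ratios and sort them. But mouse kidney's own phosphatase activity can remain high after this heating and inhibitor. If it dominates every denominator, I will mostly be ranking liver strength, and I could choose the leakiest promoter.

I therefore need organs from several vehicle mice, assayed alongside treated tissue. I will turn slopes into enzyme amounts using placental standards, normalize to protein, and take treated minus vehicle means, with confidence intervals, organ by organ. I also need whole and sectioned tissue stained, with vehicle and positive controls.

If kidneys are equally high without vector and show no staining, I will remove kidney from all three scores and record why. Subtraction alone would leave its noise in my denominators. I will count a renal excess only when staining or reporter mRNA backs it. Signals in organs with low vehicle readings stay in.

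If I cannot get controls by Friday, I will submit a provisional ranking without kidney, marking renal expression as unresolved and limiting the ranking to this capsid, route and dose.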